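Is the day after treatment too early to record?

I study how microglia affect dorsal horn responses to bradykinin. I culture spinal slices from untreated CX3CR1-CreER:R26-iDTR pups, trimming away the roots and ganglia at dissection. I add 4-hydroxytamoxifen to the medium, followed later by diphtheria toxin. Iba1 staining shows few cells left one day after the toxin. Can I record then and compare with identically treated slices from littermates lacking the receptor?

Testing as soon as depletion peaks is the standard choice, and it can mislead when these mice receive toxin systemically. Even three weeks after tamoxifen, the toxin removes dorsal root ganglion macrophages together with microglia, and either loss could reduce pain behaviour. In that setting, you would test three days after the last dose, once ganglion macrophage numbers have returned but spinal microglia have not. You would also stain cord, ganglia and paw skin, since a selective drop in the second formalin phase cannot prove specificity.

Your ganglia, however, were discarded before any treatment. The dish contains no ganglion macrophages to lose, so their loss cannot explain a change in your recordings. Waiting for them to recover would gain you nothing.

Go ahead on day 1, when your own staining shows good depletion. Keep the receptor-negative slices as controls for effects of the two reagents, interleave the groups during recording, and fix the recorded slices to confirm cell loss. Check neuronal health as usual, and treat the pup as the biological replicate.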